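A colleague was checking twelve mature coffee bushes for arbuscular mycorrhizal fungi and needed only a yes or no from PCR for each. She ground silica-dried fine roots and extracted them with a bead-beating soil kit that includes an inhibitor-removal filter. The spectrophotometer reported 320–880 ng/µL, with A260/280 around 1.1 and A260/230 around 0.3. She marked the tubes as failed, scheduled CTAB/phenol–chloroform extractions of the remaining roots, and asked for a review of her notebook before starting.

Rejecting a prep on its ratios is customary, but absorbance does not measure whether polymerase will work. Coffee roots release compounds that absorb ultraviolet light without necessarily inhibiting Taq after dilution, and the short, multicopy fungal target needs little template. Her filtered extracts will probably amplify. CTAB preps can fail even with slightly better ratios, so she should postpone them and test what she has.

She should dilute each extract by its reading divided by 20, which here means 16- to 44-fold. The readings are probably inflated, but enough target usually remains. She should then put 2 µL into a 25 µL Taq reaction with 1 µM each of AMV4.5NF and AMDGR, and run 35 cycles of 95 °C for 45 seconds, 58 °C for 45 seconds and 72 °C for 60 seconds.

A distinct band near 300 bp, with a blank no-template control, makes an extract usable. Any failure needs retesting with more template, less template and a spike of amplifiable DNA. The supporting evidence is limited, so her own gel should decide, and sequencing should confirm the band's identity.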